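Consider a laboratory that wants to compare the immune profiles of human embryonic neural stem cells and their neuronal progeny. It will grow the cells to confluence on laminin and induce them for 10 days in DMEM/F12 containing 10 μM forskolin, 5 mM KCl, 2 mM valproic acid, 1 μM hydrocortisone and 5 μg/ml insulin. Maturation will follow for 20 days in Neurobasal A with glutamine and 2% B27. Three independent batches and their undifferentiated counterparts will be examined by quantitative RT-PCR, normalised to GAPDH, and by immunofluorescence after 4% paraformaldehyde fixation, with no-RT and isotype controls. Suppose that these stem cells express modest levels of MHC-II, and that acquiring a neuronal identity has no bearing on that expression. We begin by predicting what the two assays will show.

If neuronal identity has no bearing on MHC-II, the progeny should retain the expression of their parent cells unless something else in the procedure changes it.

The induction medium deserves a moment's thought. Valproic acid inhibits histone deacetylases, while forskolin and hydrocortisone act through cAMP and glucocorticoid signalling, and all three can influence MHC-II transcription. Cells harvested on day 10 might well reflect those drugs. Here, however, the induction medium is withdrawn 20 days before measurement. Second-messenger responses and histone acetylation generally reverse within hours to days, and MHC-II transcripts and protein turn over in roughly hours to a few days. The drugs would have to leave a stable change at these genes to affect the final comparison, and there is no particular reason to assume one. The maturation medium also contains no added interferon-γ to drive expression upwards.

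Quantitative RT-PCR should therefore detect transcripts such as HLA-DRA in both populations at broadly similar levels relative to GAPDH, allowing for batch scatter and small shifts in the reference gene. The no-RT controls should be negative. Immunofluorescence should show modest staining above the isotype background in both, although its distribution may look different as the cells extend neurites.

We predict that both assays will show modest MHC-II expression persisting in the neuronal progeny, with no substantial gain or loss compared with the undifferentiated cells.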